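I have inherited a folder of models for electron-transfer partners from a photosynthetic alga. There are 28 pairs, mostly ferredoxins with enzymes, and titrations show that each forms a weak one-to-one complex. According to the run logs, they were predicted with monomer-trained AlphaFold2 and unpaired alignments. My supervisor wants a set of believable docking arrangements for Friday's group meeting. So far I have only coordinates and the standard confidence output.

What would a bad model look like? It would probably have two sound folds that barely touch. Mean pLDDT would miss that, and even interface pLDDT could blur wrong poses with roughly right ones. I need interaction energy as my main filter.

Raw clashes would swamp it, so FastRelax comes first. I'll hold backbone and side chains to their initial coordinates without ramping, include input side chains plus -ex1 and -ex2, and enable hydrogen optimisation and His/Asn/Gln flips. Then I'll sort on cross-interface binding energy from InterfaceAnalyzer with REF15, pencilling in −16 Rosetta units or lower as a pass. A pTM over 0.8 would reassure me, though a middling value won't veto good energy.

These interfaces may be small, so that cutoff could be too strict. Reports from other labs are mixed anyway. I'll run solved electron-transfer complexes identically, maximise sensitivity plus specificity, and bootstrap by complex. I also need to see energy outperform area once non-touching models are gone. On Friday I'll present the survivors as probable poses.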